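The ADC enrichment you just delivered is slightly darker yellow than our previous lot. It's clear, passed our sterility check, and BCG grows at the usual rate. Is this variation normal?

Yes, a slight difference in yellow between lots is normal. The colour comes mostly from the bovine serum albumin, which carries small amounts of natural serum pigments that vary from batch to batch. Catalase can add a little colour too. With a clear solution, a passed sterility check and BCG growing at its usual rate, you have already done the checks that matter and can use it as normal.

Store it at 2 to 8°C away from light, and add it at the usual 10% by volume once the medium has cooled to about 50°C or below. Note the lot number in your records and, where you can, keep to one lot within an experiment.

We would only want to hear about a bottle that turns cloudy, develops a precipitate, keeps darkening in storage or stops supporting normal growth. In that case, set it aside and send us the lot number and a photo.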